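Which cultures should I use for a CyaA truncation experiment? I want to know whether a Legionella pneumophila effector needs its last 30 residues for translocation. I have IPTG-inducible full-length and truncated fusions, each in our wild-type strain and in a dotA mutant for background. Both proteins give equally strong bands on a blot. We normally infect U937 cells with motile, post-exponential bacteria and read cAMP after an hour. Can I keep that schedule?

Keep your schedule, and harvest all the cultures at the same post-exponential stage. Infect with equal bacterial numbers, subtract the matching dotA background from each reading, and divide the truncated fusion's signal by the full-length signal. With comparable amounts of intact protein, a reproducibly low ratio supports a role for those residues in export.

The schedule would need changing if you were comparing wild type with ΔicmS. Cells lacking that adaptor lose the coupling protein DotL to the ClpAP protease as they enter stationary phase, so even IcmSW-independent effectors are exported less well. Matching culture ages cannot correct a loss confined to one strain. For that comparison, you would induce in early exponential phase for about 2.5 hours and collect in late exponential phase, before DotL falls.

Your two fusions, however, are being compared in the same wild-type strain, where IcmS is present and DotL remains stable. The dotA mutant merely supplies the baseline. Nothing here calls for an earlier harvest, so go ahead with your motile cultures.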